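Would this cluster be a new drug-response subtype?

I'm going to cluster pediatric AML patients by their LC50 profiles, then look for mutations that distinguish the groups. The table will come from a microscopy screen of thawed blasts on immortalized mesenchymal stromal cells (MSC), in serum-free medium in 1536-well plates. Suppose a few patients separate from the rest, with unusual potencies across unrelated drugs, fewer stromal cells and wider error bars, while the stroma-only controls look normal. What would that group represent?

The usual approach is to accept plates with good controls and interpret the clusters biologically, but stroma-only controls stay intact even when a leukemia sample detaches the feeder layer. Detached cocultures give lower MSC counts and more scattered replicates, so your group could consist of samples whose layers lifted.

Open their coculture images from before dosing and at readout. Look for early holes and later dense mixed clumps. If detachment is strong, remove those LC50 values before clustering.

Then rescreen those patients in fresh and conditioned medium side by side. To prepare the latter, rinse separate MSC dishes at 70% confluence with PBS, incubate in AIM-V for three days, and collect and centrifuge the medium. Suspend freshly thawed blasts directly in it, and add 5,000 cells in 2 µL to the 4 µL on the stroma. Detachment becomes much less of a problem, although occasional strong cases remain, so look at the images again.

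Recluster using only intact cocultures, and pursue the mutations if the group is still there.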